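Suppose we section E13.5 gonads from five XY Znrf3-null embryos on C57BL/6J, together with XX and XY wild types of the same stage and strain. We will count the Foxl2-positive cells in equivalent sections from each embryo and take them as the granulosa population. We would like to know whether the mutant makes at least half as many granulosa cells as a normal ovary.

The detail that matters is the genotype at this age. On C57BL/6J, XY Znrf3-null gonads have greatly expanded supporting-like cells, which express Pax8 and more Foxl2 than they do in normal testes. The method follows from their contribution to the count.

1. Write the count as N = G + S, where G is the number of Foxl2-positive granulosa cells and S is the number of Foxl2-positive supporting-like cells. Taking N as G overstates it by S, and Foxl2 alone cannot reveal how large S is.

2. Add a marker for S. If Pax8 is detected in a fraction p of those supporting-like cells and a fraction q of the granulosa cells, the double-positive count is A = pS + qG.

3. Make p as large as possible. The supporting-like cells richest in Foxl2 express the least Pax8, so accepting only bright signal loses the relevant cells. Run Foxl2/Pax8/Sox9 RNAscope on a few mutant and control gonads, confirm that weak Pax8 registers above negative-control background, and include it when counting A.

4. Consider what remains: N − A = (1 − q)G + (1 − p)S. This equals G if p is one and q is zero, but neither can be assumed. The faintest supporting-like cells may be missed, and Pax8-low cells could be immature granulosa cells. A therefore counts ambiguous cells, which should be reported instead of discarded, and all these counts should be called marker-defined.

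5. Test the conclusion. Calculate f = A/N for each genotype, including XX, since normal ovaries also contain Foxl2-rich supporting-like cells. Compare the usual ratio, R = N(mutant)/N(XX), with R′ = R × [1 − f(mutant)]/[1 − f(XX)].

If R and R′ fall clearly on the same side of one half, keep the usual count. If they do not, try co-staining all the samples and report Foxl2-positive cells with and without Pax8 separately.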